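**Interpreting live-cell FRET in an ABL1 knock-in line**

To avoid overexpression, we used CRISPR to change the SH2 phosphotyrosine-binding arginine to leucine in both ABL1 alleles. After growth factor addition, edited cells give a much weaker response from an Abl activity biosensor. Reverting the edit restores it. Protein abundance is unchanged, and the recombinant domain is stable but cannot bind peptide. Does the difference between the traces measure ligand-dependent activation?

The domain you edited also sits on the kinase N-lobe in active Abl and stimulates it. Your sensor cannot distinguish lost binding from disturbance of that contact. Reversion repairs both, and overall stability excludes neither.

Before labelling the difference, do this:

1. Take the contact residues from active Abl. The autoinhibited structure shows a different docking arrangement.
2. Purify normal and leucine-substituted SH2 with ¹⁵N labelling. Acquire peptide-free ¹H-¹⁵N HSQC spectra with buffer, temperature and concentration held constant.
3. Combine each assigned residue's movements as √[ΔδH² + (0.14 × ΔδN)²]. Select values about two standard deviations above the quiet majority, along with lost signals.
4. Check their positions against your contact list.

A pocket-only pattern supports reading the FRET difference as binding-dependent. Overlap with the contact leaves the share due to binding unknown, so vet other substitutions by NMR before editing another line.

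Such coupling has little direct documentation and should not be presumed for Abl. Even overlap could be an electrostatic effect on the signals, with the contact still intact in cells.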